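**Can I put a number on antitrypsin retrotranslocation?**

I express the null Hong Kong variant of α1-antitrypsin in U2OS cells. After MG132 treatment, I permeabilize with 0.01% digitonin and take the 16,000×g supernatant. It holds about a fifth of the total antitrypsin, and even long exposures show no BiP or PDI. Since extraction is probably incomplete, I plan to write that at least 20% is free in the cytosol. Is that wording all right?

**Best answer:** No, that figure is a maximum for the free protein you extracted. Your spin leaves transport vesicles behind, and their cargo never crossed a membrane. Clean BiP and PDI lanes only argue against ER rupture.

Respin at 100,000×g for 30 minutes at 4°C and check that ERGIC-53 is gone. Give both supernatants trypsin with and without Triton X-100, because free antitrypsin should be digested without detergent while enclosed antitrypsin survives. Then report final supernatant / (final supernatant + both pellets), corrected for cell equivalents. You could lose a little of your signal or all of it.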